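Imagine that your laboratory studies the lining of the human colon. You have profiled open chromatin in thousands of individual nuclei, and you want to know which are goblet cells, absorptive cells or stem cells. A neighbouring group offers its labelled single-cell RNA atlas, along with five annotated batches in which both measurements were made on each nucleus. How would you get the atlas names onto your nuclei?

Many of you will say that the paired cells can translate straight from RNA to peaks, enhancers included. They can, but picture one row of the peak matrix. It is nearly all zeros, even at many sites that were open. Gathering fragments by gene gives the classifier steadier measurements, and that can be worth more than the enhancer detail you lose.

So make gene activity your first choice. Add up fragments within each gene and the 2 kb upstream, treating paired and unknown nuclei exactly alike. You still need the paired cells as your bridge. In Seurat, build their ATAC reduction from this new matrix, project your nuclei into it and run bridge integration.

How firmly should you believe this? The evidence is limited, and sparsity is a likely explanation that has not been directly tested. Deep data or enhancer-defined states might favour peaks. Harmonize your label categories, rotate the five batches through the bridge role and predict the remainder from chromatin. Then choose whichever input has the lower misclassification rate averaged over types.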